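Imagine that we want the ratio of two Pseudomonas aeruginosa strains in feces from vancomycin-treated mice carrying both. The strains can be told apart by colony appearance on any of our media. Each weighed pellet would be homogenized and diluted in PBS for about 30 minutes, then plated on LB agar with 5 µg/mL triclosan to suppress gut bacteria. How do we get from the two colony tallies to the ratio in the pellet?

Each tally is the number of viable cells plated multiplied by the fraction that form colonies. With cell numbers A and B and recovery fractions a and b, the colony ratio is (A/B) × (a/b). Volume and dilution cancel, but recovery cancels only if a equals b.

Triclosan resistance does not ensure that equality. Half an hour in PBS reduces this species' recovery on LB-triclosan agar by a strain-dependent amount. In feces, limited evidence suggests that one strain can lose over tenfold while another loses nothing detectable. If a were 0.1 and b were 1, an even mixture would read as 1:10.

We therefore need plates that avoid this loss, and triclosan-free Vogel–Bonner minimal (VBM) agar does. Swapping PBS for LB is established only for pure cultures.

Homogenize 10–100 mg of feces in 1 mL PBS, spin for 30 seconds at 1,100 × g, and plate serial PBS dilutions of the supernatant on VBM. Confirm with uninoculated feces that the background is suppressed, then take A/B from the VBM tallies.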